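Tools earn a reputation for specificity in limited surveys, and may select other things elsewhere.

Standard typing of Staphylococcus aureus reads just seven genes. Bacteria already living in purchased mice can match an experimental strain at all seven, so a failed colonisation can be scored as a complete success.

Likewise, the dye QUMA-1 reports four-stranded RNA in human cells, but in fixed malaria parasites much of its glow comes from DNA, overstating the RNA. Both readouts pool a target with an unexamined companion.

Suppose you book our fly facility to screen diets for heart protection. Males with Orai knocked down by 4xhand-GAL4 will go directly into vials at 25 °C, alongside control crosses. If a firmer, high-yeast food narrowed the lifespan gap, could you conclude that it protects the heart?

Here too, one selector defines the target, so anything else it reaches is counted in. The driver corresponds to the typing scheme or dye, and the companion is probably the wing hearts, accessory pumps that express hand. This knockdown damages wings and enlarges the apparent cardiac deficit about 2.5-fold, probably by trapping flies. Firmer food might simply trap fewer, and be mistaken for cardiac protection.

We ask you to remove both wings on eclosion day from all knockdown and control flies, on every diet, with matched anaesthesia. Then retest promising diets with tinC-GAL4, which spares the wings, and measure contractility. A diet that protects the heart should retain its benefit in both designs.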